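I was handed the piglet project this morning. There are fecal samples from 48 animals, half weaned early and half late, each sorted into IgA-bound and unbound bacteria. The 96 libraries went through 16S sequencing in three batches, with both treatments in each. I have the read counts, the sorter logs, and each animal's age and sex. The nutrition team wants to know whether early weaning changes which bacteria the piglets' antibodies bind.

My score will be −(log pos − log neg)/(log pos + log neg), where pos and neg are a taxon's relative abundances in the bound and unbound fractions, plus a pseudocount. Every score therefore depends on two libraries. What if one was sequenced much more deeply?

I would like to trust rarefying, but that difference can affect the score even afterward. Perhaps denoising removes more rare variants from the shallower library, leaving zeros that subsampling cannot fill. That explanation is unproven, so I need to look at our own data.

First, before subsampling anything, I'll save rel_depth = log2(bound reads / unbound reads) for each piglet and plot it by treatment and batch. If the treatments hardly overlap, no regression will separate weaning from depth. I would have to request resequencing or report the confounding.

Next I'll rarefy, compute scores, and drop taxa missing from at least 75% of samples in any batch. Using PERMANOVA on Euclidean distances between score profiles, I'll test rel_depth and batch, followed by weaning with both accounted for, shuffling within batches.

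Then each taxon gets this model, with false discovery rate control:

score ~ weaning + rel_depth + batch + age + sex

These scores are far from normal, so I'll bootstrap the hits and see whether they point the same way in every batch. I'll also plot each against rel_depth within treatments and recalculate it as log2(pos/neg) with a half-read pseudocount. I won't trust anything that disappears on adjustment, among piglets with similar imbalance, or without the zeros. Environmental taxa that look unbound and vary by batch could be contaminants.

Finally, real coating differences could themselves produce uneven depths. I'll compare rel_depth with the logged cell counts and IgA+ percentages, and give the team both adjusted and unadjusted estimates.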